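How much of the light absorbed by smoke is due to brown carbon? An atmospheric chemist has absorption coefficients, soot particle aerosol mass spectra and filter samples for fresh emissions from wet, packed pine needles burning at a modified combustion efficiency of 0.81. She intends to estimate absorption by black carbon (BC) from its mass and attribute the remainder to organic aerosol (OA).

Begin with how the ions form. The 1064 nm laser vaporizes existing soot, which yields mostly small clusters. It probably also chars organics, yielding C₅⁺ above all, along with heavier clusters. Both sources require the laser, so subtracting laser-off spectra cannot distinguish them.

Let S be the nitrate-equivalent sum of C₁⁺–C₄⁺, with C₁⁺ constrained from C₃⁺ by the calibrant's ratio. Let L be the sum of C₅⁺–C₂₅⁺, and define f = L/(S + L). The total signal is then S/(1 − f). Smoldering can push f toward 0.9, making the total about 10S. Using it would credit soot with absorption that belongs to brown carbon.

We therefore discard L and write BC = S/(RIE × CE), where RIE is the relative ionization efficiency calibrated on S and CE is collection efficiency. It follows that:

Brown carbon absorption = total absorption − MAC × BC.

MAC is BC's mass absorption cross-section at that wavelength, allowing for coatings.

The limited evidence supports only laser-on BC/OA. Since this subtraction needs absolute mass, she should check BC against thermal-optical elemental carbon from her filters.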